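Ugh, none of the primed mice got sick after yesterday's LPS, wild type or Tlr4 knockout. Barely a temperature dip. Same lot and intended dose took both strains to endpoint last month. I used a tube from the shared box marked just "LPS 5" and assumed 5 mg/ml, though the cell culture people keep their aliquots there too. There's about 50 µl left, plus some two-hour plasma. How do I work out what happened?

My bet is that the tube was a dilute culture stock, perhaps 5 µg/ml, which would mean a thousandfold underdose. Failed priming is second, since the Tlr4 knockouts depend on poly(I:C) to induce caspase-11.

1. Set the tube aside and ask the cell culture group whose it is and what "5" means. That may settle it.
2. Run a LAL or recombinant factor C assay beside a known stock of the same lot. Vortex well and use serial tenfold dilutions, reaching about 1 in 100 million for a true 5 mg/ml stock. You only need 5 µl. A TLR4 reporter cell titration also works.
3. Measure TNF and IL-6 in the wild-type plasma, ideally beside samples from a successful run. Both should be high at two hours, so low values support underdosing, although poly(I:C) contributes some signal. The knockout plasma is much less informative.
4. If the tube is full strength but cytokines are low, check your dilution arithmetic and injections. If both look right, check the poly(I:C) stock, dose and priming interval.

For the repeat, make your own aliquots labeled with units, lot and date, and confirm them in two or three primed wild types first. Use fresh mice, because even a small LPS dose can induce tolerance, and keep the original intended dose.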